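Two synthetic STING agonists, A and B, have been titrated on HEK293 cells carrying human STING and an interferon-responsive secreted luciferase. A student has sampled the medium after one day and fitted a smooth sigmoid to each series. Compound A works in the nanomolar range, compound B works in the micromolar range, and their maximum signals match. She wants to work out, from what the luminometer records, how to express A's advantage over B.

Measure the advantage at two or more times, and attach a time to each value. The reason follows from how the signal forms.

Let v(c,u) be the rate of luciferase secretion at concentration c and time u. For a stable enzyme, the background-corrected light at harvest time t is proportional to

L(c,t) = integral of v(c,u) du from 0 to t.

The EC50 is the concentration at which L reaches half its plateau for that harvest. If all doses follow the same time course and differ only in amplitude, time cancels and the EC50 stays fixed. If low doses start late, they contribute little at first and catch up afterward, so the EC50 falls. That fall can be slight for a fast agonist and tenfold or far more for a slow one. Both can still yield smooth curves with equal tops.

Now define A's advantage as R(t) = EC50_B(t)/EC50_A(t), and each compound's shift as S = EC50(early)/EC50(late). Substituting EC50(late) = EC50(early)/S gives

R(late) = R(early) × S_A/S_B.

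One ratio therefore serves for both times only when the shifts match, and a single harvest measures neither shift.

To obtain them, run matched curves at 8 and 24 hours, with dilutions wide enough for a 100-fold movement. Verify both plateaus in the early data. Calculate log S_A − log S_B for each independent experiment, and test whether its mean differs from zero. If the shifts are similar, quote one ratio for that window. If they differ, quote each separately and add harvests to look for a leveling off.

Finally, the integral hides when signaling began. Measure STING phosphorylation relative to a loading control during the first several hours, using each compound's EC80 at a recorded time so that the doses are equally effective. A later peak supports slower onset but does not identify a mechanism, since a very dilute compound may simply bind or enter cells slowly.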